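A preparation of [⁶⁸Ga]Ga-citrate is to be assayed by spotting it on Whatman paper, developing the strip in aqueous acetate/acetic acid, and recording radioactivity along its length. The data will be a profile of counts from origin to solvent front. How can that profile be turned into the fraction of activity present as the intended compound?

A scanner records where activity lies, whatever its chemical form. Let P be the counts from product and F those from free gallium. For this mixture,

true purity (%) = 100P / (P + F).

On paper in acetate, free gallium can separate into an origin peak and a peak that accompanies the product. If a fraction f travels with the product, then

apparent purity (%) = 100(P + fF) / (P + F).

The excess, 100fF / (P + F), is never negative. A failing result therefore stands, while a passing one may be false. The batch scan cannot expose this error, because it supplies only the sum P + fF.

To find f, we need a sample with P = 0, and generator eluate is one. Because laboratories obtain different results, measure it locally. Develop eluate and product on separate strips with the routine materials and spotting technique, then inspect the eluate scan at the product's position.

If nothing is there, f is zero and paper can be kept. If activity is there, replace paper with iTLC-SG in acetate, repeat both controls, and integrate on either side of a boundary between their peaks, around Rf 0.5.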